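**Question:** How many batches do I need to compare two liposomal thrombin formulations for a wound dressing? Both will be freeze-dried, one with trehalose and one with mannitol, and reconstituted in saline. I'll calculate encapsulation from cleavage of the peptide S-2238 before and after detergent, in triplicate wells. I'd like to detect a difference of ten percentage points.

**Best answer:** Your calculation has a condition in which one contribution is supposed to be switched off. If it's merely turned down, you get a bias that replication won't remove. Movement researchers meet this when they tell people to stop aiming deliberately so as to measure unconscious learning. Some aiming probably continues, and gets scored as learning.

Your off switch is the membrane. Any enclosed thrombin that reaches substrate will be scored as external, so the more permeable formulation would look worse loaded even with identical contents.

This can happen with tPA in freeze-dried echogenic liposomes, where enclosed enzyme cleaves small peptides although protein inhibitors can't reach it. Not every lab gets the same result, so pilot it with yours. Treat each formulation with excess antithrombin plus heparin, with and without prior lysis in 0.5% Triton, and include uninhibited partners. Use enough to stop free thrombin, and confirm that more changes nothing. Don't discard a run because the intact sample stays active. If lysis lets the inhibitor abolish that activity, it's your measurement. Take inhibited over uninhibited intact rates or, if lysis clearly adds activity after correcting for Triton's effect on free thrombin, 1 − (uninhibited intact − inhibited intact)/(corrected uninhibited lysed), and use that estimate's batch-to-batch standard deviation in your power calculation.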